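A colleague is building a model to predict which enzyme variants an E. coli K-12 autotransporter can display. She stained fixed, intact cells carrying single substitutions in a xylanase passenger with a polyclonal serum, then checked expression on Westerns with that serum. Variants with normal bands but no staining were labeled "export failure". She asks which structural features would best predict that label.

Every failure label depends on one serum recognizing folded, fixed protein, although the Westerns establish only recognition after denaturation. One changed residue can leave a passenger exported and active yet unstainable, apparently because its epitopes become hidden. The model could therefore learn antibody recognition instead of export.

Before selecting features, relabel those variants as undetected. Add a tag distant from the substitutions, verify expression and stain intact cells for it. Also check whether proteinase K removes passenger from unfixed cells while sparing a protease-sensitive periplasmic control. Count exposed variants as exported, and withhold conflicting cases from training.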